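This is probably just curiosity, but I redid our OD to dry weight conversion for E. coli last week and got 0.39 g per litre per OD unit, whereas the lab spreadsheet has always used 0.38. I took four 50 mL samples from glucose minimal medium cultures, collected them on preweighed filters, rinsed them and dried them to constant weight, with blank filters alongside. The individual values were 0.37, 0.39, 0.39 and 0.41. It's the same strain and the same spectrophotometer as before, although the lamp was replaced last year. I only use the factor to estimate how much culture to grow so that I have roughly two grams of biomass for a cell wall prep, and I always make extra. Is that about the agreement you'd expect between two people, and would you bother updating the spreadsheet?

Yes, that's very good agreement, and I wouldn't bother changing the number. Your four values have a standard deviation of about 0.016, which puts the 95% confidence interval at roughly 0.36 to 0.42. The old 0.38 sits comfortably inside that, and a difference of 5 to 10% between two people would have been unremarkable. Yours is under 3%, so there is nothing for the lamp change to explain.

For two grams of dry biomass harvested at an OD of 1, the two factors give 5.3 and 5.1 litres, a difference your extra already covers. Keeping 0.38 also errs slightly towards growing more. I'd just add a note beside it with the date, medium and your result (0.39, SD 0.016, n = 4), so the next person knows it has been checked.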